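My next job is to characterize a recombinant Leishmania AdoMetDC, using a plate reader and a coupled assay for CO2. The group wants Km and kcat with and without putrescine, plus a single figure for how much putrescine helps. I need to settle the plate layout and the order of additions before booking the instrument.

I would naturally mix everything and read at once, but that might miss some stimulation. Purified T. brucei AdoMetDC reportedly attains full activity with putrescine after 2 h at 37°C, with no change in basal activity. I don't know whether the Leishmania protein does the same, so timing comes before the full curves.

I need four conditions: a brief warm-up or 2 h at 37°C, each with and without 4 mM putrescine. I will add fresh coupling reagents in excess, start with substrate and keep the reads short. A rough Km will let me pick one concentration well below it, since saturation could mask improved efficiency.

If waiting adds nothing with putrescine, I can omit it. If it adds activity, both arms get the wait, and any gain common to them cannot be credited to putrescine. I must also compare the two basal rates. If this protein decays at 37°C, the shrinking denominator could inflate my ratio, and I will shorten the incubation.

I will book the first plate for those four conditions.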